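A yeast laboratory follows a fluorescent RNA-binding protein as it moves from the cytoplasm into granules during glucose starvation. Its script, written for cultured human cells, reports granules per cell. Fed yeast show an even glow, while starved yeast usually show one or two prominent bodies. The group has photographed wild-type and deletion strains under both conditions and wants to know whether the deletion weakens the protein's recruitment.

Replace the count with two measurements per cell: summed granule area, and mean granule fluorescence divided by mean fluorescence in the remaining cytoplasm. Both follow from how the image forms.

Suppose a cell holds n granules of mean area a and mean pixel brightness g. Their combined signal is S = n × a × g. If recruitment adds similar granules, a and g stay roughly constant, so n tracks S. If protein instead accumulates in a single body, n rises from zero to one and stops. Halving S can then leave n unchanged, although n still distinguishes fed from starved cells.

The remaining information lies in total area, A = n × a, and in g. Higher expression tends to raise both g and cytoplasmic brightness c, so R = g/c helps correct for it. Without granules, A is zero and R is undefined, so report the frequency of such cells too.

This simplified argument does not validate the measures in yeast. Check that milder starvation gives intermediate values, then compare strains across independent cultures.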